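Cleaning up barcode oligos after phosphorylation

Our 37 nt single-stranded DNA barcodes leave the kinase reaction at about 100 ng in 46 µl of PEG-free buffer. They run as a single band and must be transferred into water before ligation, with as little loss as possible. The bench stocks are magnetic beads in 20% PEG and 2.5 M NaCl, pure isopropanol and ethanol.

1. Use at least 51% final isopropanol, which should return about four-fifths of the barcode. Although 40% sounds ample, it leaves around nine-tenths of a strand this short unbound.
2. Calculate the total volume as sample volume/(0.625 − isopropanol fraction), here 400 µl. This reserves 37.5% for beads, holding PEG at 7.5%.
3. Add exactly 150 µl of beads and 204 µl of isopropanol, because falling three points short can nearly halve the yield.
4. Bind, wash and elute. Keep the supernatant until fluorometry confirms recovery, since bead formulations differ.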